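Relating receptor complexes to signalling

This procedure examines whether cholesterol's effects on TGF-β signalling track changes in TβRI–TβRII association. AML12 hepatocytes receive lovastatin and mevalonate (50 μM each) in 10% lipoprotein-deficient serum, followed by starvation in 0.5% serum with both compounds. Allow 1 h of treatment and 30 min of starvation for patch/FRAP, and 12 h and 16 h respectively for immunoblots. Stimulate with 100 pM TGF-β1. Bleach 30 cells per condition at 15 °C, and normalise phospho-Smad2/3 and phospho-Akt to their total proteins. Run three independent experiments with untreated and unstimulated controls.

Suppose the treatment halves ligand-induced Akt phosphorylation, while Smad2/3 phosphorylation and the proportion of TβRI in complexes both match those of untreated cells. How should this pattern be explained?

The tempting explanation is that cholesterol supports Akt signalling downstream of receptor association. If that proved wrong despite clean controls, I would look first at the treatment times. Your FRAP cells receive lovastatin for 1.5 hours and your immunoblot cells for 28 hours, and neither set of controls shows whether they reached the same cholesterol level.

Lovastatin blocks synthesis quickly, but it does not extract existing cholesterol. Even with lipoprotein supply restricted, that pool declines through efflux, metabolism and dilution by growth over many hours, buffered by stored esters. As a rough estimate, you might lose a few percent by 90 minutes and a few tens of percent by 28 hours. Your FRAP cells are therefore probably almost undepleted, and would show normal association whether or not the complexes depend on cholesterol. Preserved Smad2/3 phosphorylation cannot fill that gap, because the response to 100 pM ligand may be near saturation.

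The long treatment could also reduce prenylation of Ras and Rho family proteins, weakening Akt activation independently of cholesterol. Your 50 μM mevalonate is there to sustain nonsterol products, which makes this a lesser concern, although it does not guarantee full protection. Cholesterol add-back would distinguish the two explanations.

The likeliest reading is that prolonged treatment lowered cholesterol and weakened the Akt response while sparing Smad2/3 at this dose, whereas the short treatment barely changed the membrane. You cannot conclude that the Akt effect is independent of TβRI–TβRII association. Repeat patch/FRAP after the same 12 hours of treatment and 16 hours of starvation, with and without ligand, measure free cholesterol under both schedules, and check that restoring cholesterol rescues Akt. If association remains unchanged in demonstrably depleted cells, an effect downstream of complex formation or on membrane localisation becomes reasonable.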